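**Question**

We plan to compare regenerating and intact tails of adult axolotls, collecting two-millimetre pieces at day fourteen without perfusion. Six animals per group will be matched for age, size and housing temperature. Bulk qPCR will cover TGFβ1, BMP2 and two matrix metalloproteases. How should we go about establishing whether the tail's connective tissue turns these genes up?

**Best answer**

Most people would ask whether the groups are comparable, but your matching covers the usual differences.

The harder problem is that you want to describe one ingredient by measuring a mixture. An assay that responds to several ingredients makes the favoured one look too large. Chemists meet this when grafting polymer onto cellulose: loose polymer particles get trapped in the product, survive washing, and are counted by infrared as attached polymer.

Your tail pieces will contain trapped blood. If regenerates hold more of it, the intact control won't cancel its contribution, and you could report induction in connective tissue that hasn't changed.

In adult newts, nucleated erythrocytes can express TGFβ1, BMP2 and matrix metalloproteases and pile up in the regenerate's vessels. Results from other labs are mixed, and although axolotl red cells also have nuclei, this is only a suspicion for your tails.

To settle it, run whole blood beside both tissues. For positive targets, purify erythrocytes, confirm purity under the microscope, and assay them with and without reverse transcriptase. Then localize the transcripts by in situ hybridization in intact and day-fourteen sections, with negative controls for autofluorescence. A nuclear stain also labels red cells, so trace the vessel walls, and credit connective tissue only if its own cells show the increase.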